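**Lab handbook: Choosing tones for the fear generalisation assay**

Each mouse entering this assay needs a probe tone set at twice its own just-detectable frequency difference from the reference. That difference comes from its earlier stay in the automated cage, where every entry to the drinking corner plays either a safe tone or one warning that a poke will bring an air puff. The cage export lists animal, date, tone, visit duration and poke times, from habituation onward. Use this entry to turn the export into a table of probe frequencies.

Any error in the threshold is doubled in the probe spacing. Scoring the whole export tends to place probes too far out, because brief visits with no attempt to drink count as withholding and depress d′. Steps 1 to 3 matter most.

1. **Plot habituation visit durations, split by whether a poke occurred.** Punishment has not yet begun, so a spike of short, pokeless visits cannot be learned avoidance. If no distinct spike appears, skip the exclusion.
2. **Record a cutoff just beyond the spike before computing sensitivity.** Almost no visits below it should contain pokes. Do not borrow another rig's value, because timing differs between rigs.
3. **Remove all shorter visits, for both tones and both responses.** Selective removal would bias the rates. Retain longer pokeless visits, which plausibly reflect decisions.
4. **Calculate withholding rates per mouse and frequency difference.** Use (pokeless visits + 0.5)/(visits + 1) to keep scores finite. H comes from warning-tone visits and F from safe visits on matching days, since caution drifts.
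5. **Find where d′ = z(H) − z(F) crosses 1.** Here z is the inverse normal cumulative distribution. Also log the criterion, −[z(H) + z(F)]/2, because mice withhold more when tones are similar.
6. **Audit the exclusion.** It should mostly reduce F. A larger excluded fraction for the warning tone suggests that real avoidance is being discarded, and a collapse in H means the filter should not be trusted.
7. **Check latencies and recovery.** Delayed pokes to the warning tone suggest undetected discrimination. Good performance on an easy pair after the hardest confirms that the mouse was still working.
8. **Tabulate probes from filtered and unfiltered thresholds, and from adjacent cutoffs.** For an upward probe, use reference × (1 + 2 × threshold), with threshold as a fraction. Neither estimate is ground truth, so flag mice whose probes shift appreciably.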